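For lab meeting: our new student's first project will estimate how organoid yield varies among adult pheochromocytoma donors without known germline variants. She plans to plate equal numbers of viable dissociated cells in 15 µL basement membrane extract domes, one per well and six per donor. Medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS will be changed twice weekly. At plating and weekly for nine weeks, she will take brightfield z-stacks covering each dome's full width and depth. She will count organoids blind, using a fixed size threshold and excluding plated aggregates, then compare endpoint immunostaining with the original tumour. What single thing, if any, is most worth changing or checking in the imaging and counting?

Your student's design already handles the usual counting problems. Clumps carried over from dissociation could pass for new organoids, but she has images at plating and excludes them. Structures that sink or grow near the dome's rim remain within her full-width, full-depth stacks. Neighbours may fuse, but weekly images should show most such events, and blinding with a fixed threshold limits subjective calls. Cortical or stromal cells could also form spheres, which is what the endpoint staining is there to assess.

The remaining assumption is that whatever grows from the plated cells stays in the dome. A 15 µL dome covers only part of the well, and over nine weeks and about eighteen medium changes its matrix can soften and erode. Cells can also reach the plastic and crawl outward. These tumours are of neural crest origin and contain sustentacular and other stromal cells, and EGF and FGF2 could well support a migratory, adherent population. Such cells could form three-dimensional clusters on the surrounding plastic, where her stacks would never record them.

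I am inferring that possibility from the cell types and culture conditions, and cannot say how often it will happen with her donors. However, the tendency to migrate or degrade matrix could easily differ between tumours. A donor whose growth occurs mostly outside the dome would then score as a poor producer, consistently across all six wells. Neither replication nor staining the recovered organoids would expose the error, and it would fall directly on the variation she wants to estimate. With one dome per well, anything found outside can still be assigned to a known cell input.

The risk most worth addressing is therefore a donor-dependent undercount from imaging only the dome. I would add a low-magnification scan of the whole well at each session, before changing the medium, and count qualifying three-dimensional structures outside the dome separately from those within it.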